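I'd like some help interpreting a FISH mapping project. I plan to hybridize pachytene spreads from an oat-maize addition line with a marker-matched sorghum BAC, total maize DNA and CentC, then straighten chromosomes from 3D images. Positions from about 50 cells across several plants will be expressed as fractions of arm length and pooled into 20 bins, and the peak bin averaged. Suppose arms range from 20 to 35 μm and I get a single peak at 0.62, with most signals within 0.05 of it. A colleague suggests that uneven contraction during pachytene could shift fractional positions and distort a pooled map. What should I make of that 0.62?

Expressing position as a fraction of arm length cancels uniform contraction, so your colleague's concern requires the segments on either side of the locus to shorten by different proportions. That can happen, since heterochromatin and euchromatin compact differently, but your data show how much it matters here.

The arms vary 1.75-fold in length. If contraction were strongly uneven over that range, long and short arms would give different fractions, and pooling them would produce a broad smear or more than one peak. Instead, most signals fall within 0.05 of a single value, which is just one bin on either side, or roughly 1 to 2 μm. Any shift with contraction must fit inside that spread, along with your tracing and measurement error, so it is too small to move the locus appreciably.

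Take 0.62 as a sound pachytene position, about 62% of the way from the centromere to the end of the arm. Report it with the number of cells and the observed spread of about ±0.05.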